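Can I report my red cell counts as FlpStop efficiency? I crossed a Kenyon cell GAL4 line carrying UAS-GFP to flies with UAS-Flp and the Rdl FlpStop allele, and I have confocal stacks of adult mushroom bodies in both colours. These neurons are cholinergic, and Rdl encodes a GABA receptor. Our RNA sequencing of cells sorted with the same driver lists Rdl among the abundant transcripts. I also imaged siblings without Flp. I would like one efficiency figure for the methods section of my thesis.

Yes, the ordinary count is appropriate here.

The thing to consider with this cassette is that its UAS-tdTomato sits inside an endogenous gene. Such a reporter can stay completely dark despite GAL4 and Flp, apparently when the cell keeps the host locus silent. A Gad1 or VGlut insertion in a cholinergic neuron is the sort of pairing at risk, because those genes specify transmitters that the cell does not use. Silencing is still only the proposed explanation, but a dark allele of that kind needs testing with a broad driver before anyone calls it faulty.

Your sequencing shows that these very cells express Rdl. That makes sense, because a neuron can release acetylcholine and still receive GABA. The host locus is active, so you have no reason to add crosses to investigate silencing. Proceed as follows.

1. Use the siblings without Flp to set a threshold for red background, keeping the imaging settings the same for both groups.
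2. Identify cell bodies in the GFP channel with the red channel hidden, so that bright red cells do not influence your selection. If there are too many to count, sample planes by a fixed rule and avoid counting any cell twice.
3. Reveal the red channel and score each selected cell against the threshold.
4. For each brain, divide the number of double-positive cells by the number of GFP-positive cells scored.
5. Report the mean and spread across brains, along with the number of brains, the age of the flies and the rearing temperature.

Working combinations typically label roughly 70–95% of cells, depending on driver and locus. Call your figure the fraction of driver-positive cells labelled with tdTomato. It is the usual estimate of inversion efficiency, and strictly a lower bound, since a recently inverted cell may not yet be bright enough to score.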